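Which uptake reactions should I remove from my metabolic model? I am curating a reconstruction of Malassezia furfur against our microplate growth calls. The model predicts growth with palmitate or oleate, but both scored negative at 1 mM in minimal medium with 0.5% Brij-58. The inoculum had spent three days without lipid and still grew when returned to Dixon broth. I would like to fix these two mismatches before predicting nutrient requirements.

Keep both reactions for now, and mark those growth calls as unresolved. Starved M. furfur fails to grow on either acid in Brij-58, even though that carrier serves Saccharomyces synthase mutants well. Fitting your model to those wells would build a detergent effect into every later prediction. Weak positives from older Brij protocols are also unsafe constraints, since they may reflect carried-over lipid.

Regenerate the calls using Tergitol NP-40. Dissolve each acid at 10 mM in warm 10% Tergitol and filter it. Collect cells in water without Tween, starve them as before, and dilute both cells and warm stock tenfold into minimal medium. Follow OD600 for 72 hours with shaking at 33°C, subtracting a cell-free blank for each supplement.

Expect similar, efficient growth on both acids and none on 1% Tergitol alone. Strain coverage is thin, so run both detergents with and without palmitate on your isolate. If that pattern holds, your mismatches disappear. Do not encode a Brij mechanism either, because it is unknown whether it inhibits cells or fails to deliver lipid.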